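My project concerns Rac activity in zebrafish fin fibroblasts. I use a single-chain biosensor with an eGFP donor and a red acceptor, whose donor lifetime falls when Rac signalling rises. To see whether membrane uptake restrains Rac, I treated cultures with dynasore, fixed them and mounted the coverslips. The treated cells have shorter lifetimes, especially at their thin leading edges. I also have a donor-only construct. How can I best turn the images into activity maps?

Thin edges contain little sensor, so any added light counts most there, and dynasore supplies such light. Its broad fluorescence can withstand fixation and washing and spread through mounting medium, dragging an eGFP reading of around 2 ns below 1 ns. That would look like Rac activation. A treated donor-only coverslip cannot calibrate it away, because the contamination depends on each pixel's brightness.

Whether this happens in fish cells needs checking. Mount bare coverslips, untransfected cells and donor-only cells after drug or solvent, and image them as before. Look outside the cells in both colours before thresholding.

At the edges, calculate f = drug-dependent counts in untransfected cells ÷ total counts in sensor cells. The spurious shortening is about f(τcell − τdrug). Make maps only if this is much smaller than the sensor's expected response. Otherwise, repeat with dominant-negative dynamin.

If you can, excite the donor with polarised light too. Acceptor anisotropy should drop where transfer increases, and a rise there points to immobilised drug.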